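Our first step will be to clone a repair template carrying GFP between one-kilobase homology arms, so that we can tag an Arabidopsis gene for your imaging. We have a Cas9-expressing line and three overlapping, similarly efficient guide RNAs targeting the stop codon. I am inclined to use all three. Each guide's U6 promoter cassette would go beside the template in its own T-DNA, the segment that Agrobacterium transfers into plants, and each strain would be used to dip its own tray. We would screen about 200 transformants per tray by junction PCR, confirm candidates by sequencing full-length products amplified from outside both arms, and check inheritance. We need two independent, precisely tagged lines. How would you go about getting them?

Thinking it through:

A junction band tells us that GFP and flanking genomic DNA ended up in one PCR product. That can happen without targeting, because partial products from the randomly integrated template and the native locus can prime each other through their shared arm. Sequencing from outside both arms and following inheritance should expose those artefacts, along with insertions that are precise at only one end.

Could the three guides interfere with each other? In one cell, a small deletion made by one could destroy the targets of the others. But each of our plants receives a single guide, so the trays are separate attempts, and using all three spreads our bets at little cost. Cutting of the template also seems unlikely, since inserting GFP at the stop codon should split the targets that span it, protecting both the template and the finished allele.

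That leaves the step from a positive leaf to tagged seed. Floral dipping delivers T-DNA to the female gametophyte, so Cas9 in the egg or early embryo can cut when one repair event could supply the whole plant. If Cas9 acts mainly in later vegetative tissue, as it tends to under the 35S promoter, we risk mosaics that transmit nothing. The inheritance test would catch them, but only after months. Even with good timing, precise targeting is rare. For illustration, a heritable rate of one percent gives six expected lines from 600 plants and a 98 percent chance of at least two, whereas 0.3 percent gives roughly even odds.

We should use all three guides in separate trays as proposed, confirming before dipping that our line expresses Cas9 in egg cells or early embryos, and switching to one that does if necessary. We should also keep surplus seed in case 600 transformants prove too few. We can be fairly confident in the design, though less so in the yield. Two confirmed lines from different primary transformants will be independent, whichever guides produced them.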